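**What else does the antibody reach?**

Myelin transcripts can turn up in a tube labelled "astrocytes". When juvenile mouse forebrain is sorted with beads bearing the astrocyte antibody ACSA-2, many cells of the myelin-forming lineage are retained too, probably because some display its antigen. Their gene activity is then easily assigned to astrocytes.

An antibody acts on whichever cells bear its target, including those that nobody considered when it acquired its name for specificity.

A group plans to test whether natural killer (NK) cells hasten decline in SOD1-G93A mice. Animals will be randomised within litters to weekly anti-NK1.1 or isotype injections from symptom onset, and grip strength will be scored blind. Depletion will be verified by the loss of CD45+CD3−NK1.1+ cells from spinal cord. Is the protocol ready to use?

One antigen defines both what is removed and how removal is judged, so any other population sharing it would go unnoticed. The injected antibody matches the beads, and cord myeloid cells match the unwanted passengers. A benefit from affecting them would be credited to NK loss. Unlike a suspension, however, the mouse cannot first be passed over a column to remove them.

In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive, and raised microglial Klrb1c suggests that the expression is real. Changes in this gate therefore need not be lymphoid at all.

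Results differ between laboratories, so run a pilot. In untreated symptomatic mice, separate microglia, macrophages and lymphocytes using CD45, CX3CR1 and F4/80, and measure NK1.1 in each. After treatment, recount every compartment, identifying NK cells as nonmyeloid CD3−NKp46+CD49b+, since injected antibody can mask NK1.1. If myeloid cells carry the antigen, attribute any benefit to anti-NK1.1 treatment and leave the responsible cell type open.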